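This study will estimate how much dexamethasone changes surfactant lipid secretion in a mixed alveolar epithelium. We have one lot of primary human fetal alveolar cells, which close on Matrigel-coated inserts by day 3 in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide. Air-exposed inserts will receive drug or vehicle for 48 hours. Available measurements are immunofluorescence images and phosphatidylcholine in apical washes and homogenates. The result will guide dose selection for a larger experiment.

**Establishing the responding population.** Airlift timing will be fixed before any dosing. Type II cells accumulate after confluence and favor submersion, so a day 3 lift could produce a weak secretion signal simply because few are present.

Submerged pilot inserts will be stained on days 3, 7, 14, and 21. Type II abundance will be defined as 100 × HTII-280+ cells / total nuclei. Counts per area will distinguish expansion from loss of neighboring cells. SP-B will not be used for counting, because most immature cells carry it.

**Preparing experimental inserts.** Cultures will remain submerged until the pilot plateau, provisionally day 14, then spend seven days in air with the medium formulation unchanged. Dosing will follow confirmation of continuous junctions. Because support for this timing is limited, untreated early-lifted and never-lifted inserts will be examined at the same final age.

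**Estimating the drug effect.** We will report the drug-to-vehicle ratio of apical phosphatidylcholine per cm², with a confidence interval across independent runs and type II counts for each arm. Homogenate values will be interpreted only as cellular content.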